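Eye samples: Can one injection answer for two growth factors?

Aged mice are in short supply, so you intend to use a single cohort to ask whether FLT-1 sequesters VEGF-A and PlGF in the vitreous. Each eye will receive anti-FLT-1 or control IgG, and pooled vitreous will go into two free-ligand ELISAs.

It can if the antibody displaces both. Otherwise, an unchanged reading may hide bound ligand. AF471 diminishes the signal of VEGF-A, but not PlGF-2, preloaded on mouse FLT-1-Fc plates, although simple plate sticking has not been excluded for PlGF-2.

Bind each ligand to receptor-Fc and Fc-only wells first. Add antibody at vitreous levels, or isotype, without withdrawing ligand. Wash, measure and deduct Fc-only background. Use the injection for ligands that lose most of their corrected signal. For the rest, attempt receptor depletion or direct measurement of complexes.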